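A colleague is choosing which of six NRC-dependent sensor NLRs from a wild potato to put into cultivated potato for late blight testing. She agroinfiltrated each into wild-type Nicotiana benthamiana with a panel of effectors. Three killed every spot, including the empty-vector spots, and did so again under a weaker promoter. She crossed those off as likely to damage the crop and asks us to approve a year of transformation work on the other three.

The shortlist is premature, because the rejected genes could include the resistance she wants. A transferred sensor can activate N. benthamiana's own NRC helpers without an effector while behaving normally with a helper from its own species. A weaker promoter may not stop this.

She should first express each rejected sensor alone in wild-type and nrc2/3/4 knockout plants. Death only in wild type implicates the resident helpers. Adding a donor helper to wild type would leave those in place, so she must continue in the knockout.

There she should test the wild potato's NRCs under 35S, with and without each sensor. She needs one that stays quiet yet supports a known compatible sensor and effector. She can then co-deliver sensor, helper and one effector per spot, starting at OD600 0.2 and scoring at three days. A hit should disappear when the effector is omitted or an unrelated sensor is substituted.

Sensors that now respond specifically belong back on the shortlist. Infection of stable transformants must still decide which ones protect potato.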